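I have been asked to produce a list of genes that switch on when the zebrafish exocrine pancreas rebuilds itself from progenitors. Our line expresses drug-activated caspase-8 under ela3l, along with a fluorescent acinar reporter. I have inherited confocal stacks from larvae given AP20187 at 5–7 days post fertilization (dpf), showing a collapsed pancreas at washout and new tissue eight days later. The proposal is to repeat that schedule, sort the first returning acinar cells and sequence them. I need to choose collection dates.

The usual choice is to dose at 5 dpf because the reporter is already bright, but acinar tissue keeps dividing rapidly until about 7 dpf. Immature cells probably turn on the transgene only after the drug has gone. I should expect around a twentieth of the tissue to remain and promptly expand, so my gene list could largely describe growing survivors.

I will therefore wait for developmental proliferation to subside.

1. I will give 5 µM AP20187 from 7 to 9 dpf. If our rearing conditions are unusual, I will first locate the slowdown with 48-hour EdU labeling of untreated larvae at successive ages, then pilot ablations on either side of it.
2. I will fix larvae 0, 2, 4, 6 and 8 days after washout, each group after 48 hours in EdU.
3. I will divide treated volume by age-matched control volume and judge loss at days 2–4. The inherited stacks cannot settle this. Dying tissue is still clearing at washout, and by day 8 either schedule gives about a quarter of normal volume.
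4. I will count cells with a nuclear reporter, since fluorescent debris can pass for survivors, and confirm loss by ela3l and trypsin qPCR.
5. I will require reporter-positive, EdU-positive cells to be nearly absent through day 4. If they are common, I will try starting later. Extra drug cannot kill a cell that lacks the caspase construct's protein.
6. I will stain for carboxypeptidase A to find the handful of ptf1a-positive, ela3l-negative cells that persist in the pancreatic head.

Recovery should pause for about four days, so I will provisionally book the sorter for days 6–8. I will call the head cells only the likely source, because permanent lineage tracing has not confirmed it. Nor is 7–9 dpf a proven optimum, so my checks must pass before we pay for libraries.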